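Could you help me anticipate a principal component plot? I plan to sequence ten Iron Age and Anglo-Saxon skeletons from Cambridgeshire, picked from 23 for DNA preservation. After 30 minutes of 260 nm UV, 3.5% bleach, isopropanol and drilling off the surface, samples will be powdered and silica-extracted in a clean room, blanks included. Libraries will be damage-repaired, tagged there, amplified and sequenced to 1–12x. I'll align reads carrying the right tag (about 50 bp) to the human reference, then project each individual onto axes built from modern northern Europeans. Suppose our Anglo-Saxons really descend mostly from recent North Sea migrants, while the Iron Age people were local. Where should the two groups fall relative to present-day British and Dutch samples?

Principal component projection grew up around modern genotypes that are accurate, nearly complete and drawn from the same populations as the axes. These skeletons depart from that in ways worth sizing, because the British–Dutch difference is very small.

The first is chemical quality. Ancient DNA is deaminated and easily contaminated, and 50 bp reads align slightly better when they carry the reference allele. To create a false separation, these errors would have to differ between periods and track the particular alleles distinguishing Britain from the continent. That is unlikely with shared processing, damage repair, surface cleaning and clean-room tagging. Selection for preservation is also unlikely to select for ancestry.

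The second is completeness. At 1x, roughly a third or more of sites will have no read, and filling these with average genotypes would pull a sample towards the origin. Sampling one allele per covered site and projecting by least squares avoids this. A dense panel still leaves hundreds of thousands of markers, so low coverage should mainly add scatter.

The third is that the axes must capture real structure. With closely related populations and a small panel, they partly fit sampling noise, so projected individuals shrink towards the centre. This could noticeably compress the gap, although it should not reverse it. Projecting held-out British and Dutch genomes, thinned to matching coverage, provides a fair comparison.

Under the stated ancestry, the Anglo-Saxons should fall towards the Dutch, particularly northern Dutch, and nearby Danish or north German samples. The Iron Age individuals should fall on the British side, probably nearest Welsh, Scottish or Irish samples. Present-day English people, who carry both ancestries, should lie broadly between them. Expect a modest shift in group averages with overlapping individuals, and possibly little visible separation if Finnish or other more distant samples dominate the leading axes.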